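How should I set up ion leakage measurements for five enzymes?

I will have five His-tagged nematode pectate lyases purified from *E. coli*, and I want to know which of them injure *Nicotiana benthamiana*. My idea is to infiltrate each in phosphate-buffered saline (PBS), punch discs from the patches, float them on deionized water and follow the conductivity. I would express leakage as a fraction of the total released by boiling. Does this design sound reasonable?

Putting everything in PBS is the usual way to make the comparison fair, but it can make a destructive enzyme look nearly inactive. One enzyme of this type macerates *N. benthamiana* within five hours at pH 3.8, whereas a week in PBS brings only faint yellow lesions. A conductivity meter cannot record injury that never develops.

Find the optima first. Add 10 µL of enzyme (0.1 to 1 mg/mL) to 190 µL of 50 mM buffer containing 0.2% polygalacturonic acid and 0.1 mM CaCl2. Cover pH 3.8 to 10 with acetate, Tris and glycine. After 30 minutes at 45 °C, add 300 µL of 0.03 M phosphoric acid and read at 235 nm against enzyme-free blanks.

Dialyze each protein into phosphate-free buffer near its peak, and infiltrate at 0.3 to 0.5 mg/mL. Give every enzyme a neighbouring patch of its buffer alone, because buffers contribute ions and may injure cells. Rinse all discs alike, and start sampling within the first few hours. Report each enzyme's fractional leakage above its own control, with the buffer stated.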